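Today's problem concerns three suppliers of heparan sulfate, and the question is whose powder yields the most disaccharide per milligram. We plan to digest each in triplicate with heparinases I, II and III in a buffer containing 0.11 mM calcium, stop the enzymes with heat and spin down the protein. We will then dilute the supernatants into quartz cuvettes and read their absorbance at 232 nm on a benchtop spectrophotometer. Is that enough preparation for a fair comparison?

Go ahead with the heat stop and the spin, exactly as planned.

Some of you will remember that these digests need more care when they are bound for LC-MS on an amide column. There, going by bench experience, the column loses separation relatively quickly unless EDTA is added. Filter plates matter there too, because polyethersulfone and polypropylene release PEG-like polymers into water/acetonitrile, and PEG can suppress electrospray. But look at where our sample goes. It sits in a cuvette while light passes through it. We have no column for calcium to harm, no LC metal for the sugars to bind to, and no ion source.

So let us walk through the ordinary procedure. Dissolve equal dry masses of the three powders, and set up each reaction with 100 micrograms in 100 microliters. Prepare a matching blank for each supplier with heat-inactivated enzymes. Digest to completion, heat at 95 °C for 10 minutes, and centrifuge. Dilute 50 microliters of each supernatant to 1 milliliter with 50 mM hydrochloric acid, and read it against its identically treated blank.

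Why does this count disaccharides? Each cut by a lyase leaves a double bond that absorbs at 232 nm, with a molar absorptivity of roughly 5,500 per molar per centimeter in acid. In a complete digest, there is about one such bond per disaccharide. With a one-centimeter path, divide the corrected absorbance by 5,500 and multiply by the dilution factor of twenty. If you read 0.55, the digest is 2 mM, which corresponds to 2 micromoles per milligram of powder.

Run the nine digests that way, average each set of three, and rank the suppliers by micromoles released per milligram.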